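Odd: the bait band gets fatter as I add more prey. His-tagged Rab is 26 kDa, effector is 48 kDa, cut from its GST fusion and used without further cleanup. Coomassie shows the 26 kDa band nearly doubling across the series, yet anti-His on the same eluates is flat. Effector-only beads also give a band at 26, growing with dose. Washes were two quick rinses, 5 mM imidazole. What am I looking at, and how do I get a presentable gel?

You are almost certainly looking at free GST left over from the cleavage. At 26 kDa it runs on top of your Rab, and your gentle washes leave some behind. The flat anti-His signal says the bait is constant, while the effector-only beads show that the extra material comes with the prey. An anti-GST blot would confirm it.

For the next gel:

- Pass the cleaved effector over fresh glutathione resin and keep the flow-through, which removes GST and uncut fusion. Desalt or dialyze first if glutathione is present, or GST will not rebind.
- Include 10 to 20 mM imidazole during binding, and use only enough beads to capture the Rab.
- Wash four times with 20 to 25 mM imidazole, 150 mM NaCl and 0.05% Tween 20, keeping 5 mM MgCl2 in the buffer. Work quickly and cold, since Rab complexes can dissociate fast.
- Move the beads to a fresh tube before eluting, and run input, Rab-only and top-dose effector-only lanes.

If GST persists, repeat the glutathione step or cleave the next batch on the resin. Gel filtration is a poor choice because the 52 kDa GST dimer may coelute with your effector.

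Before quantifying, check that the 48 kDa band is much stronger with Rab than without, and redo any ratios normalized to the Coomassie bait band, since they understate binding at high doses.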